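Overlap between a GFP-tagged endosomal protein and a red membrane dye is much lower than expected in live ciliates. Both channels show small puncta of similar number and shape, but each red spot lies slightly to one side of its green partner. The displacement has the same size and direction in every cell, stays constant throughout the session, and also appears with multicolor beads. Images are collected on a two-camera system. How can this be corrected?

The two cameras are out of register, as the matching shift in the beads confirms. Measure the offset from beads and apply the correction to one channel, which will also rescue your existing images if the alignment hasn't changed.

1. Image a sparse field of 100 to 200 nm multicolor beads stuck to a coverslip, using the same objective, dichroic, binning and camera regions as for the cells. Take a z-stack to catch any focus difference.
2. Find the centers of at least 20 beads across the field in both channels and average their displacements.
3. Shift the red channel back by that amount, for example with Translate in Fiji, using bilinear interpolation for fractions of a pixel. If errors remain toward the edges, fit an affine transform to cover rotation and magnification too.
4. Test the correction on a separate bead field, aiming for a residual error below half a pixel.
5. Apply it to copies of all the cell images, crop the empty borders and recalculate overlap.

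If the offset is many pixels or the cameras focus differently, ask the facility to realign them, then correct the remainder in software. Avoid aligning on the endosomes themselves, since that can manufacture colocalization. Take a bead image every session, because reseating the dichroic can change the offset.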